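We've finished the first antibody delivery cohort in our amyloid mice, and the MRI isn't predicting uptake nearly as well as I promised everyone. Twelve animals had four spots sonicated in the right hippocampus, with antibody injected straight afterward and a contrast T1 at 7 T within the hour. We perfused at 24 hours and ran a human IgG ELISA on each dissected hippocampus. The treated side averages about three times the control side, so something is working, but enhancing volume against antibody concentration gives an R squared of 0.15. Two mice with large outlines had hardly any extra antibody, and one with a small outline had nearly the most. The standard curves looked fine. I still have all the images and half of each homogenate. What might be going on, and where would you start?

I suspect enhancing volume is the wrong measure. It counts barely leaky and very leaky voxels equally, and gadolinium chelates, at under 1 kDa, cross mild openings that admit little of a 150 kDa antibody. A broad, weak opening could therefore deliver less than a small, intense one. Your outlines may also include ventricle, cortex or thalamus, none of which went into the ELISA.

Start with the images, blind to uptake. Draw each whole hippocampus anatomically, excluding ventricles, and calculate mean enhancement relative to the untreated side. Plot that against treated minus control antibody concentration, since ratios magnify noise in low control values. Then see whether the two large outlines were faint or off target and the small one bright and well centered. Check the delay from gadolinium to imaging too, because differences within that hour can change the outline considerably.

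The next suspect is antibody exposure. A partly missed injection would give good enhancement with little uptake, so look for unusually low control side IgG in those two mice, or assay plasma if you saved any. Conversely, poor perfusion could inflate the high animal, as blood holds far more antibody than brain. Rerun the homogenates on one plate at two dilutions, normalized to total protein, with a spike recovery and a hemoglobin assay. Good standard curves don't exclude matrix effects or residual blood.

For the next cohort, fix the contrast timing, acquire T1 maps before and after gadolinium, and collect terminal plasma. If the change in R1 still doesn't track uptake, use MRI to confirm targeting and labeled antibody in a few brains to show distribution. With twelve similarly treated mice, that R squared is very uncertain anyway, and the threefold delivery still stands.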